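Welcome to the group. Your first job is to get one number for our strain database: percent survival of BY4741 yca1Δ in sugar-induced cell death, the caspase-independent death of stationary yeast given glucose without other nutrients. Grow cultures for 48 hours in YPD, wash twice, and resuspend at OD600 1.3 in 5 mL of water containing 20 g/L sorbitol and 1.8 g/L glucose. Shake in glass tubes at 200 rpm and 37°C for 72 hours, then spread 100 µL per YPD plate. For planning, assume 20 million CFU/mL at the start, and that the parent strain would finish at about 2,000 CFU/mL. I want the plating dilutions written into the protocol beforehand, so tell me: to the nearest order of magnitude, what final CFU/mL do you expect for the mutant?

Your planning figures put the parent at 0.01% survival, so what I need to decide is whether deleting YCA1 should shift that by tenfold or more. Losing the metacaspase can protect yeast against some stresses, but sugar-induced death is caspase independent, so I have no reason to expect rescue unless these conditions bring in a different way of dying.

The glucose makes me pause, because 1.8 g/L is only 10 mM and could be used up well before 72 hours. Your parent estimate already allows for any exhaustion, so there is evidently enough sugar to kill cells that have Yca1. What it leaves untested is whether so little sugar can kill cells that lack it. To copy the parent's number, I would have to assume that caspase independence holds at every lethal dose, and nothing in the planning figures supports or refutes that.

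Only experimental evidence, so far limited, supplies the answer, which no calculation would have given. In this background, the deletion offers no detectable benefit in the customary 20 g/L glucose, but at 1.8 g/L it leaves several hundred to a thousand times as many survivors as the parent. The familiar label therefore does not cover your recipe.

Applying that factor to 2,000, I expect on the order of 10⁶ CFU/mL, though I would not extend the forecast to other backgrounds or growing cells. Write in 10⁻⁴ at the start and 10⁻³ at 72 hours, giving about 200 and 100 colonies from 100 µL. Plate the other tenfold steps from undiluted to 10⁻⁴ at the endpoint so that a surprise remains countable. One extra mutant tube at 20 g/L, plated the same way, would reveal the dependence on dose.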